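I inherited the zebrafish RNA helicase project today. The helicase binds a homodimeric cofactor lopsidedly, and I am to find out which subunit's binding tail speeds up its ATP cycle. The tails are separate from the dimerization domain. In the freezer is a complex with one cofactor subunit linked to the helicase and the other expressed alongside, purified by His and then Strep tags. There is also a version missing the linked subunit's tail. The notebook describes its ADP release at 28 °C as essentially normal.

Before I call that tail dispensable, I need to know what was in the cuvette. The columns only tell me that the chains were together when caught. If the tail's hold on the helicase stabilizes the whole complex, the unlinked subunit could drift off afterward. It has a complete tail, so it would form wild-type dimers that might work on the helicase from solution. The most damaging deletion could look like the mildest.

I need the full set first: wild type, each tail removed singly, and both removed. Helicase alone and unlinked mixtures will be my controls.

During purification I'll put early and late Strep fractions on a gel. Dimers with two Strep tags should linger, so extra unlinked subunit toward the end would suggest reassortment. I'll keep just the early fractions with balanced chains, gel-filter cold and assay straight away. Cold probably helps, but I can't assume it prevents further separation.

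The measurement that matters most is size exclusion with multiangle light scattering at 28 °C in my reaction buffer. Every construct gets its own run, however good the wild type looks. I'm watching for free cofactor dimer and anything around twice the proper mass. Removing floppy tails can shift a peak by itself, so elution volume won't do.

Next I'll measure nucleotide binding, release and turnover. Intact linked complexes can exchange faster than unlinked mixtures, so I'll be wary if a mutant matches the unlinked wild-type mixture, or if release looks healthy while turnover drops.

I'll assign roles only from single species of the correct mass. If the complex retaining only the linked tail is intact and active, that tail is sufficient. Anything unstable gets reported as a mixture, even if it is slow, since disassembly could explain the slowness. If both single mutants hold together without trading subunits, I can simply compare them.

Rescue by free dimers would still be an inference. I'll probe it by titrating wild-type cofactor into the double deletion.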